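How does a kidney-specific tool end up acting in the backbone? I've been reading about γGT-Cre, which can delete mouse genes in the spine even when a leg bone tests negative. That possibly causes deformities which get blamed on the kidney. A clean specificity test evidently speaks only for the material tested.

This brings me to my next job.

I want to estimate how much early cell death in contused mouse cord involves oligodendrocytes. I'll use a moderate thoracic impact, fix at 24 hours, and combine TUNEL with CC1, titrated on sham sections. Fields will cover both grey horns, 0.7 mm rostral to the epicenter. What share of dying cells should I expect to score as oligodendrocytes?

I too would be validating in one place and concluding in another, where unexamined cells may carry the label. My sham sections are the leg bone, and injured grey matter is the spine, though only the logic is shared. I can't predict a number, but I should expect it to err upward if dying neurons enter the tally.

And they could. Contusion can make nearby grey matter neurons CC1-positive within 24 hours, while leaving the marker serviceable in white matter and giving no hint in shams. I'll check NeuN overlap, but injured neurons may lose NeuN. So I'll require SOX10 alongside CC1 for each oligodendrocyte death, and list TUNEL-positive cells lacking both nuclear markers as unresolved.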